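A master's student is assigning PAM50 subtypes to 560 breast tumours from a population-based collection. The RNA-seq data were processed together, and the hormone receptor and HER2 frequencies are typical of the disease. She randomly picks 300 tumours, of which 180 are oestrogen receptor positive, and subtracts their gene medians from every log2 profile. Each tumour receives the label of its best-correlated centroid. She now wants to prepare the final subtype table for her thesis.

Question 1: Would picking another 300 tumours in the same proportions produce the same table?

Answer: No. She should expect roughly one label in twenty to change. Overlapping subtypes leave many tumours with two almost identical correlations, so tiny changes in the medians can reverse their order.

Question 2: How can she make the table more repeatable?

Answer: She should group all 560 tumours by their current labels and take each gene's mean log2 value per group. If Normal-like is scarce, her new reference for each gene is (Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean) / 4. Otherwise she includes it and divides by five. She subtracts this from the original values and repeats the Spearman assignment. The reference now draws on the whole collection, and no subtype dominates it.

Question 3: How can she tell whether it worked?

Answer: She should redo both passes from about ten random picks, looking for pairwise agreement near 99% and flagging switches and near ties. This demonstrates stability, but cannot show that the labels are biologically right.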